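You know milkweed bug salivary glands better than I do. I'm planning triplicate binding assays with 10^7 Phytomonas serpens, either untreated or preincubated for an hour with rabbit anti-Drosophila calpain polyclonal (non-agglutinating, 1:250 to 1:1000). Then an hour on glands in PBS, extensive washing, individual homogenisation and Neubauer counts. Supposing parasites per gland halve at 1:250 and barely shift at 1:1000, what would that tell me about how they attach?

The amounts help here. Assuming whole antiserum with roughly 10 mg/ml IgG, your dilutions give about 40 and 10 µg/ml. In an illustrative 100 µl, with a few percent recognising antigen, that is at most tens of thousands of relevant antibodies per parasite at 1:250, at around 10 nM. A fourfold dilution could readily take a cross-reacting antibody from substantial to slight occupancy, so your pattern is plausible.

Could any rabbit antibody do the same? Total IgG is only about 0.3 µM at the stronger dose, while weak nonspecific binding generally needs micromolar concentrations or more to cover much surface. Halving adhesion that way is unlikely, particularly without agglutination. Dose dependence alone doesn't exclude it, so include preimmune serum at 1:250, which I would expect to resemble untreated cells.

The more relevant limit is what the antibody blocks. An IgG spans roughly 10 to 15 nm and can cover neighbouring molecules, and one raised against fly calpain identifies shared epitopes without establishing the parasite protein's identity. Wash the parasites before adding them, so that free antibody cannot act on the insect tissue.

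I would read your result as evidence that surface molecules with calpain-like epitopes contribute to gland attachment, with 1:1000 too dilute to block appreciably. It would not show that they are the adhesins themselves or that proteolysis is required, especially as many trypanosomatid calpain-like proteins lack an intact catalytic site. The remaining half could reflect either incomplete blocking or other attachment routes.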